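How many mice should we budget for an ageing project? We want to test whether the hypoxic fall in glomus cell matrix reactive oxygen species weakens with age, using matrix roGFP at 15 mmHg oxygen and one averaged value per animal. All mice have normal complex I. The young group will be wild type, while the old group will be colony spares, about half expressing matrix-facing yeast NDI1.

Counting cells as independent replicates is the common trap, and your per-animal averages avoid it.

Your calculation does, though, pool animals with and without an extra enzyme. An alternative catalyst can leave a cell responsive while altering where its chemical signals are made. In the compartment beside that catalyst, carriers and non-carriers may be two quite different populations.

That is so in the glomus cell matrix. Acute hypoxia lowers reactive oxygen species there in wild type, but raises them when NDI1 is expressed, even alongside working complex I. Electrons probably escape from NDI1 as the chain backs up. Your old group would mix positive and negative responses, inflating the variance and pulling the mean towards zero or beyond. You would blame age, and more mice would only make you surer.

Budget for NDI1-free animals at both ages. If you also want to study carriers, give them their own young and old groups. Keep the matrix probe, since an intermembrane one shows a rise in both genotypes and would hide the difference. Run a pilot without any coexpressed GFP, measuring hypoxic minus baseline F400/F484 and confirming recovery. Check the sign in each genotype, then calculate animal numbers from each group's own variability and the smallest age effect that matters to you.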